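Dear student,

Treating candidates identically can favour whichever feels most at home in the treatment. Consider the programs that assemble RNA sequencing reads into transcripts. Feed them all lightly trimmed reads and SOAPdenovo-Trans looks far worse than it need, probably because residual errors disrupt it. Stricter trimming helps it considerably, while slightly hurting its rivals.

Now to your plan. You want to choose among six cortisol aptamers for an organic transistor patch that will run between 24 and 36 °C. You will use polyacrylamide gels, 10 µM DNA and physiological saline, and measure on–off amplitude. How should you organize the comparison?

You have unrelated candidates and a range of working conditions, so any single test point could flatter the wrong one. Your aptamers are the assemblers, and gel temperature is the trimming. But a programmer can fix the trimming, whereas your patch must tolerate the whole range.

Your gels can detect uncharged cortisol, evidently through capacitance. That signal can, however, disappear or invert with temperature while binding survives, apparently because the DNA refolds differently. Prepare three gels per aptamer and nonspecific DNA controls, and titrate at controlled temperatures of 21, 24, 30 and 36 °C. Use a settled blank at each, and write down the sign as well as the size. Add temperatures around any null, then choose an aptamer that stays strong and keeps its polarity from 24 to 36 °C.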